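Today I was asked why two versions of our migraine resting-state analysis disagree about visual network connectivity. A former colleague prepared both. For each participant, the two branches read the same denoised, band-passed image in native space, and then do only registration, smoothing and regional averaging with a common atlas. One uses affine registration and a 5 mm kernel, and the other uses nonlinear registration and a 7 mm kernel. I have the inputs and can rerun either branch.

Inherited outputs make me ask whether the stated filtering really happened. That matters when each pipeline does its own filtering, because one can skip the step and still label its files as filtered. In that case I would compare each pipeline's filtered and unfiltered variants, inspect the spectra, and remeasure the gap under a common filter.

These branches, though, read the very same image, and everything they do afterwards is spatial. Whatever temporal filtering that image received, both inherit it. A filter mismatch can't be the cause, so I'll go straight to registration and smoothing.

For my baseline, I'll average z = arctanh(r) over the visual network's edges and take the difference between branches for each participant. Then I'll rerun the affine branch at 7 mm to isolate smoothing. Separately, I'll keep it at 5 mm and switch to nonlinear registration, viewing the atlas overlays to check occipital alignment. My write-up will rank the two settings by how much of the baseline difference each one removes.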